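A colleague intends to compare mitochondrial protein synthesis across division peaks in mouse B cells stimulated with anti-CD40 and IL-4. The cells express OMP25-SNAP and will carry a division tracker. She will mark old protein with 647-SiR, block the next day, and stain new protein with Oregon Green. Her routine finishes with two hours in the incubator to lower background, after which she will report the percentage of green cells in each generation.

The final incubation is the part to change. A cell scores green only if it both makes the protein and keeps it for two hours. Among once-divided, activated mouse CD8+ T cells, essentially all label initially, yet those with little old label lose the new signal over that interval through autophagy. B cells may behave differently, so she should measure the signal's stability before relying on the rest.

1. Mark old protein with 3 µM SNAP-Cell 647-SiR. The next day, apply 5 µM SNAP-Cell Block, allow 30–60 minutes of synthesis, and stain with 5 µM SNAP-Cell Oregon Green. Each reagent needs 30 minutes at 37°C followed by washing.
2. Take tag-negative B cells and freshly blocked reporter cells through the same staining. These reveal leftover dye and incomplete blocking.
3. Do the last washes at 4°C and use ice as a precaution. Acquire immediately, gating live cells by generation and old-label intensity. The sample must stand clearly above both controls. Otherwise, she should first try further washes or less dye.
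4. Move aliquots straight back to 37°C with 20 nM bafilomycin A or vehicle. Read them at 30 and 60 minutes, and at her usual two hours. Add a two-hour pair with and without 1 µM CCCP as a positive control for loss.
5. In every gate, calculate S(t), the median green fluorescence minus the median of time-matched tag-negative cells. Retention is S(t)/S(0). Higher retention with bafilomycin indicates lysosome-dependent loss, and she should not expect complete protection.

The comparison that matters most is between time zero and the vehicle samples within each subset, since a pooled value could conceal one fading population. A warm washout remains appropriate if all subsets hold steady. For this first run, I recommend that she report synthesis from time zero and describe the later readings as retention.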